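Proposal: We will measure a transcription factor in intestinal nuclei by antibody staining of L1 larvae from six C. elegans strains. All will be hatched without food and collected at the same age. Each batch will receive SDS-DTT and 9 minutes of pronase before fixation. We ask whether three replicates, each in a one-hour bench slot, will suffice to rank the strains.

Review: Developmental stage is the obvious worry, but collecting arrested larvae of equal age deals with it. My concern is that the measurement requires entry through a barrier, and entry is assumed equal. Restricted access shrinks a signal reproducibly, so agreement between replicates cannot expose it. In transporter studies, a reagent aimed at an inward-facing site can appear only partly effective simply because too little crosses the membrane, until more detergent is added.

Here the antibody must pass the larval covering. Slowly digested strains could rank lowest three times running, whatever their protein content.

Settle the digestion before fixing replicate numbers or bookings. Strains vary from 7 minutes to 15–30, unpredictably from genotype, and occasionally fail at 30. Pilot all six, and obtain independently constructed backups of essential genotypes. Allow a full half hour for pronase alone, staggering tubes so that each can be examined every few minutes. In every replicate, stop each tube when fragments and single cells first become more numerous, and record its time.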